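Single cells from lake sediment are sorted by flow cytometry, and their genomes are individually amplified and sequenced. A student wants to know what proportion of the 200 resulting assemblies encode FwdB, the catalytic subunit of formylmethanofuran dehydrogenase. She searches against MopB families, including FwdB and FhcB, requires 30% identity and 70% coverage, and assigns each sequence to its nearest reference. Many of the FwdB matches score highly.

A quick tally could overstate the number of carriers by counting FhcB, a scaffold protein without the cofactor, as catalytic FwdB.

**Question 1. Why do high scores and the presence of FhcB references fail to protect her?**

The two proteins share a fold, and a score reflects resemblance across the sequence. Losing the metal ligand costs almost nothing, so an FhcB can still have an FwdB as its closest match. Sparse references probably make this worse. The size of the error is not established, and she can learn it only by examining all her candidates, including the strongest.

**Question 2. How should she decide which sequences count?**

She should search the nucleotide assemblies and translate complete matching genes, preserving any selenocysteine codon that software might treat as a stop. She then aligns every candidate with characterized FwdB and FhcB proteins. An FwdB of known structure identifies the metal-ligating column, which must not be confused with cysteines that bind iron-sulfur clusters.

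That column decides the call. Cysteine or selenocysteine means that the candidate is retained, and a sound alignment with neither means that it is excluded. Fragments, which are common in single-cell assemblies, and ambiguous alignments are unresolved. She checks the calls against a tree and the adjacent genes, adding references where either family is poorly represented. She should not apply this residue rule across the superfamily, because other active members use different ligands or none.

**Question 3. What should she report?**

Detected prevalence is the number of assemblies with at least one retained sequence divided by 200. She should also give the value with unresolved candidates included, state excluded hits as a fraction of all FwdB hits, and revise any family ranking. Incomplete assemblies may miss real carriers. Retained genes meet a requirement for catalysis, but their substrate, activity and reaction direction remain unproven.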